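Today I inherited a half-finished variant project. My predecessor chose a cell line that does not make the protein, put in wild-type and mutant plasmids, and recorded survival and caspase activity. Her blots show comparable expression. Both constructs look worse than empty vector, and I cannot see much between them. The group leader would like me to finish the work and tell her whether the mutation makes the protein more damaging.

Readings like these can arise because the proteins really behave alike, because both are grossly overexpressed, or because they kill for different reasons. That last possibility is easy to miss. If the line makes a redundant paralog, extra wild type could overload a function that is already covered, while the mutant does damage of its own. Repeating her three conditions would never separate those causes.

So I need to see what happens when the paralog is taken away. I'll list relatives that share the protein's function or bind it, and measure them here and, if I can, in disease-relevant cells. If none is appreciably expressed here, I'll skip knockdown. Otherwise I'll target the abundant ones and run vector, wild type and mutant under both control and paralog siRNA.

Depletion has to come first. I'll adapt HeLa conditions, seeding at roughly 70% confluence and adding 7.5 nM siRNA in RNAiMAX a day later. Plasmid follows after 24 hours, at 1 µg/mL in Lipofectamine 2000, stays on overnight, and is followed by 24 hours of recovery. The depleted vector cells will lack both proteins, so I need a dose they tolerate.

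At harvest I'll measure survival and caspases, with sister wells blotted for knockdown and equal expression. Each value gets divided by its own siRNA's vector value. The construct-by-siRNA interaction, across separate experiments, will tell me whether the gap changes. A second siRNA will check specificity.

If wild type becomes harmless and the mutant keeps killing, I have support for a toxic gain of function, since a dead protein should look like vector. If both keep killing, I'll revisit depletion and titrate expression.

The precedent is slim, and altered binding to the paralog could also contribute. I don't know whether less plasmid would work equally well. Before making a firm claim, I want patient cells, corrected controls and rescue by lowering the mutant.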